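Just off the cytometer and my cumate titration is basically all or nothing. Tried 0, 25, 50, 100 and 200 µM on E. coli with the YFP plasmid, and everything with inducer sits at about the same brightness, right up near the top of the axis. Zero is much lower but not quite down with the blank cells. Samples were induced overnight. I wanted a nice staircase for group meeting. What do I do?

Go lower, because 25 µM is probably already saturating. Sensitive cumate sensors do most of their switching in the low micromolar range, so your staircase is likely hiding between your first two samples. The small gap between zero and blank cells is ordinary promoter leak.

First rule out the detector, since being near the top of the axis could mean you're clipping. Rerun the 25 and 200 µM samples, if you still have them, with the YFP voltage or gain reduced until both peaks are comfortably on scale. If they separate, the settings were hiding the response. If they still overlap, the cells really are at their plateau.

Overnight induction can also flatten differences as stable YFP accumulates in cells that have stopped dividing. For the repeat, dilute overnights grown without inducer about 1:500 into 0, 0.25, 0.5, 1, 2, 4, 8, 16, 32 and 100 µM cumate. Make these by dilution from a working stock, keeping the solvent constant, and recheck the stock arithmetic while you're there. Sample after four to five hours, rediluting if needed to keep OD600 below about 0.5. Dilute into PBS with a translation inhibitor your cells aren't resistant to, and allow an hour for YFP to mature. Set the voltage on the brightest sample, keep it fixed, and collect at least 10,000 cells each, including blanks, ideally from three colonies.

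Look at the histograms before summarizing. A single peak that slides upward is a graded response. Two peaks that trade proportions mean individual cells really are switching, in which case plot the fraction on, and try a lower-copy vector if you need uniform intermediate levels. If even the lowest dose is saturating, extend the dilutions or increase CymR expression. If the range stays too narrow, check whether your repressor is Marionette's CymR^AM, whose S110G and A171V substitutions make it more sensitive and leakier. Reverting both while keeping the P_CymRC promoter should widen the range and lower the baseline on pBBR1, but on other backbones compare it with the original before switching.

For group meeting, show stacked histograms beside median fluorescence against log dose. If there's no time to repeat, today's data still show clear induction, and you can present them as the range-finding run.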